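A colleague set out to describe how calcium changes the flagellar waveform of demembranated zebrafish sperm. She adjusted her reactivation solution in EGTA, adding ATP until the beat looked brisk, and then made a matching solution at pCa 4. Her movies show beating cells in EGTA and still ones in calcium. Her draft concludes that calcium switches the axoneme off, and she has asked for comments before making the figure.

The conclusion is premature, because the ATP was chosen without calcium present. Raising ATP gives faster beating in fewer cells, and the loss is much steeper at pCa 4, where 150–200 µM can stop them all. A moving EGTA control cannot exclude this. She should test 50, 100, 150 and 200 µM ATP in both solutions, keeping 50 µM ADP to limit frequency variation, and count beating cells separately from measuring speed. The exact cutoff may differ in her buffer. She should then repeat the whole comparison at the level that keeps the most cells beating steadily in calcium.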